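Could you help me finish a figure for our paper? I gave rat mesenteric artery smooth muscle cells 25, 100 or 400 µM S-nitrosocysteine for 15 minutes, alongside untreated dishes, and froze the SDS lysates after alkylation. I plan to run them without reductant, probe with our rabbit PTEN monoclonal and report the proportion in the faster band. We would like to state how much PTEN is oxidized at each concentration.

I would build the figure around the reduced band. This oxidant can create PTEN that your monoclonal scarcely picks up, in which case the proportion in the faster band will miss much of the oxidation.

1. Clean the leftover alkylator out of all four lysates and portion each into vehicle, 20 mM ascorbate and 20 mM DTT reactions. Allow 30 minutes in the dark at 25°C.
2. Add non-reducing loading buffer containing 100 mM maleimide, then run all twelve on one gel.
3. Correct each reduced band using a total-protein stain. Adding up the PTEN bands gives a reference that falls as oxidation rises.
4. From the vehicle lanes, plot 100 × (1 − treated/untreated), and label it "percent loss of reduced PTEN", since it is not an absolute occupancy.
5. Show the reductant lanes beneath. Equal DTT signals across concentrations mean that the loss is reversible. If ascorbate fails to restore the band but reduces a known S-nitrosothiol, a disulfide is likely.

Little is known about how widely antibodies share this weakness, so repeat the check if you switch clones.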